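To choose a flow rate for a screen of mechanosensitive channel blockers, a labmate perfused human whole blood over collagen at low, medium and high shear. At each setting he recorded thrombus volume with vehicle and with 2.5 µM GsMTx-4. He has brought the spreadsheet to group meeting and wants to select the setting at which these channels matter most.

Most people would pick the setting with the largest drop from vehicle. However, that drop may include lost P2X1 activity, since this ATP-gated channel aids thrombus growth and his GsMTx-4 dose suppresses its calcium response by some 40%. He could end up optimising the screen for the wrong channel.

He should rerun each shear rate with P2X1 fully inhibited by 1 µM NF449, both alone (N) and together with GsMTx-4 (NG). Ranking the settings by 100 × (1 − NG/N) will show where GsMTx-4 removes the greatest share of the remaining volume.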